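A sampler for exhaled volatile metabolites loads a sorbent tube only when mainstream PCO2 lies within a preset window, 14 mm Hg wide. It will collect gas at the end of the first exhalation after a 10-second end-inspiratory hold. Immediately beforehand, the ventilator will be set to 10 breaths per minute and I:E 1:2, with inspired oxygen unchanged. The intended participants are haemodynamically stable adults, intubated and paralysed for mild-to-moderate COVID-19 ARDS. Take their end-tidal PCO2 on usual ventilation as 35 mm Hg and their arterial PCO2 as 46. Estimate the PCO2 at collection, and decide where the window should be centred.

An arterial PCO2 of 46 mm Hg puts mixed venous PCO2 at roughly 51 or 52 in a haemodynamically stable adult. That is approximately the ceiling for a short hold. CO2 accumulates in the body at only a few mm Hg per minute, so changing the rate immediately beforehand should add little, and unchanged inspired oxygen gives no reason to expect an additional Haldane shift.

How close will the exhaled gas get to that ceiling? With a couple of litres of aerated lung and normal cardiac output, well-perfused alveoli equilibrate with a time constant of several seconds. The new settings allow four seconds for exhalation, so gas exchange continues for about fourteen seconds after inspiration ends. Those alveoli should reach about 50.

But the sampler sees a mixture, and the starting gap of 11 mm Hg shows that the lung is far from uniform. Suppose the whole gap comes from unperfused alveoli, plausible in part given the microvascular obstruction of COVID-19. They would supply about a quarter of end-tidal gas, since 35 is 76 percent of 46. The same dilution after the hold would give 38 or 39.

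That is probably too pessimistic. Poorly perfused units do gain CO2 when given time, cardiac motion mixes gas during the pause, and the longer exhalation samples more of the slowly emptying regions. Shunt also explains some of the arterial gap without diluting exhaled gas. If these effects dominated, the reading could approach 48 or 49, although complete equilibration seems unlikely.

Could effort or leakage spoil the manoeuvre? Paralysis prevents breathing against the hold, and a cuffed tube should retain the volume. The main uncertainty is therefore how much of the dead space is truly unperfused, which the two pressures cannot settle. Does gas that behaves as dead space during quick breaths still do so after a long pause? The calculation that gave 38 assumes it does. I have reasons to doubt that, but no way of calculating how far the assumption fails.

What has been found experimentally with this manoeuvre is that the gap can disappear altogether in mild-to-moderate ARDS. The end of the first exhalation tends to read slightly above arterial PCO2, by 1 or 2 mm Hg, and patients scatter around that by an amount that roughly fills a 14 mm Hg window. These are empirical figures with thin support, and they do not establish which mechanism is responsible. A small check would show whether they hold here: take an arterial sample immediately before the hold in the first few participants, and set it against the first-exhalation reading, including any that the sampler rejects.

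Taking the observed behaviour as my guide, I estimate 47 to 48 mm Hg at collection and would centre the window at 47, accepting 40 to 54 mm Hg.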